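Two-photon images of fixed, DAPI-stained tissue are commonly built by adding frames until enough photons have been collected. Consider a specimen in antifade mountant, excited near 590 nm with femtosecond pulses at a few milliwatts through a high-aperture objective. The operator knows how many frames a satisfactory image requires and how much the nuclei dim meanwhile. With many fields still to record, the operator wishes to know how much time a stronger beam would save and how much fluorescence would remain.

Choose the power by measuring bleaching per detected photon on the preparation itself. Record the signal per frame, S, and the bleaching rate per frame, k, on fresh fields at three or more powers. Adopt the fastest setting whose k/S is acceptable, and examine the finished images for damage.

If S grows as power to the exponent s, and k as power to the exponent b, raising power r-fold multiplies the required frames by r^(−s) and the total bleaching dose by r^(b−s). The customary choice of s = 2 and b = 3 makes a threefold increase look costly, with 27-fold faster fading and three times the dose.

Mounted DAPI under these conditions behaves more gently, with b above 1 but not above 2, and s around 1.7. Fading accelerates only three- to ninefold, while up to about six times fewer frames are needed, leaving the dose roughly unchanged. Saturation, possible above about 7 mW, can push it towards double.

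These estimates rest on limited data. Live cells and other dyes, mountants, wavelengths or pulse regimes each require their own measurement.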